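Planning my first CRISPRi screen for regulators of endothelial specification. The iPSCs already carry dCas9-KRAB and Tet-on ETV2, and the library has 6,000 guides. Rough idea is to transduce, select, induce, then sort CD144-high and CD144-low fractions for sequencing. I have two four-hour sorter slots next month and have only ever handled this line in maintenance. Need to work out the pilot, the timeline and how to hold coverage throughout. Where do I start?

Start with a small differentiation this week, because its kinetics and yield determine everything else. Allow three weeks for piloting and two for the screen, and move the slots if they fall sooner.

1. In week 1, try two days of 6 µM CHIR99021, then 1 µg/mL dox with 50 ng/mL VEGF-A. Also try dox alone on nearly confluent cells (about 2 million per well of a six-well plate) in plain DMEM/F12. Avoid Advanced DMEM/F12 for that route, as it lowers purity, partly through its insulin. Measure CD144 and yield at 24, 48 and 72 hours of dox, including a no-dox control. Choose a time with roughly 50 to 70% positives, since saturation hides modifiers.

2. In weeks 1 to 3, titer the virus on these iPSCs and run a kill curve, checking that they don't already carry the library's resistance marker. Test non-targeting and CDH5 guides through differentiation, looking for at least 80% knockdown, as dCas9-KRAB can silence. If it is also dox-inducible, knockdown will lag ETV2 and miss early regulators. Sequence the plasmid pool and rehearse the harvest.

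3. On screen day 0, transduce 25 million cells per replicate at 25 to 30% infection, giving about 1,000 cells per guide. Do two independent replicates, one per slot.

4. Select from day 2 to about day 7, keeping at least six million cells at every passage. Freeze backups and a reference pellet, then seed at least six million around day 8 to sort on days 12 to 14. Scale seeding from your pilot yield. Numbers fall in plain DMEM/F12, so dox alone means seeding more than the 50 million you need to harvest, with extra expansion time beforehand.

5. Bring about 50 million Accutase-harvested, filtered cells stained for CD144 and viability, and save an unsorted pellet. Three usable hours at 4,000 events per second covers 43 million events. Collecting the top and bottom 20% should give at least three million per bin after losses, or 500-fold coverage.

6. Amplify all the genomic DNA (about 20 µg per three million cells) across parallel PCRs, sequence 500 to 1,000 reads per guide, and compare bins with MAGeCK. The reference pellets help separate growth effects from specification.

If timing is tight, fix the stained cells and sort later, after piloting DNA recovery. CD144 magnetic separation is a workable fallback, though it misses subtler effects.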